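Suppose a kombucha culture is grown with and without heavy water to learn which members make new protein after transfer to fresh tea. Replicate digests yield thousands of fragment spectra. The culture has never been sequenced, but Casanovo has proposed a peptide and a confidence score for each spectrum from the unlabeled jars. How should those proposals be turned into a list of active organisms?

Peptides fragment incompletely, so several sequences of equal mass can explain one spectrum. A de novo program picks whichever fits best, noise included. Its mistakes therefore fit unusually well.

Pooling runs puts these mistakes beside correct readings of the same peptides. A search awards each spectrum to one winner, which may be the mistake. Decoys were never fitted to the data and raise no alarm. Deleting the winner later leaves the spectrum unassigned. It follows that rivals must be removed before searching, which can recover more true peptides than it sacrifices.

Keep pooled predictions scoring above 0.99, search them uncleaved at a 1% false discovery rate, and measure deuterium incorporation with MetaProSIP. Since each cutoff changes the contestants, rerun the whole search at several values. Choose the one yielding the most labeled peptides found in two or more samples and matching plausible reference proteins. Name taxa by lowest common ancestor from three replicated peptides, equating leucine and isoleucine.

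Direct evidence for this competition is limited, so check which of your spectra switch sequences.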